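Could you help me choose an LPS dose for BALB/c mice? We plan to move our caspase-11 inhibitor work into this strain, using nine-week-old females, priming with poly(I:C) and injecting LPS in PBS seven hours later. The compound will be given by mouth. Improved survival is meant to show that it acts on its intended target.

Survival has to identify a target here, yet your stimulus engages two sensors. Whenever both arms of a response are indispensable, cutting either gives the same rescue. If your dose kills only with help from TLR4, a TLR4 blocker will be credited with inhibiting caspase-11.

Priming alone doesn't make death independent of TLR4, so the challenge must overcome primed *Tlr4*−/− mice too. That takes about 25 mg/kg on evidence from a single colony. I suspect BALB/c mice have a threshold as well, though it may lie elsewhere. Pilot around that dose in strain-matched wild-type, *Tlr4*−/− and *Casp11*−/− animals, following them past 48 hours. Take the lowest dose at which those lacking TLR4 reliably reach humane endpoints while those lacking caspase-11 still fare better. Keep it even if only 20–30% of the latter survive.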